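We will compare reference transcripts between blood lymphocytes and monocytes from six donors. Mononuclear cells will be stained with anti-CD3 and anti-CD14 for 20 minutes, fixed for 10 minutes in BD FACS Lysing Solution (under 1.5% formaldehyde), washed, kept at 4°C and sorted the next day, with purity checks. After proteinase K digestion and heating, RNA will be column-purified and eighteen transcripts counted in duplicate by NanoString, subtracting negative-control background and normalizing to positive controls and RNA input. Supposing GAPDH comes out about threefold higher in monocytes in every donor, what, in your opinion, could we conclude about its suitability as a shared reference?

Let's follow a cell through the day. For twenty minutes it is alive and coated in antibody, and anti-CD3 can start a T cell signalling. Could that shift GAPDH? Immediate-early transcripts might move, but GAPDH is an abundant pool that turns over in hours. We cannot plausibly change it threefold in that time, and activation would eventually raise it in T cells, narrowing our gap.

Next the cell meets formaldehyde and stops responding. During the cold night and the sort it cannot mount a stress response, but it is lightly fixed and leaky, so RNA can escape or be nicked, perhaps unequally between cell types. Could that create our result? Because we normalize to RNA input, general loss largely cancels. T cells would have to lose about two-thirds of their countable GAPDH per unit RNA, relative to monocytes, in every donor. That is unlikely, since cold slows degradation, digestion and heating release crosslinked RNA, and NanoString needs only about 100 intact bases. Our other seventeen transcripts provide a check, because a large recovery or input error should shift most of them together.

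So we are most likely seeing what the cells contained before fixation, and higher GAPDH fits the monocyte's greater glycolytic activity. We can conclude that GAPDH is unsuitable as a shared reference for these monocytes and CD3-positive lymphocytes. Using it would make an equally expressed target look about threefold lower in monocytes. It may still serve within either population, but across them we should choose several transcripts with similar levels in both.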